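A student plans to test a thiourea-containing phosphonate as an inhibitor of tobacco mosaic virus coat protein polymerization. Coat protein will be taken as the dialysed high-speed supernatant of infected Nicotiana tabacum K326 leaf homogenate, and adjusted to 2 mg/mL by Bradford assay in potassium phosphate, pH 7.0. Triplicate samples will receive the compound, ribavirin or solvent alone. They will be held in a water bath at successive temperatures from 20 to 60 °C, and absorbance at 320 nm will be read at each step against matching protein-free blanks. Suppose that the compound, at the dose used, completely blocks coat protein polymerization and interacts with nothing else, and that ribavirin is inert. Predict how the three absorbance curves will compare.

The prediction depends on where the coat protein goes during preparation. In infected leaves it is abundant, but nearly all of it is assembled into stable virions. Homogenization does not dismantle these, and high-speed centrifugation sends them into the discarded pellet. The supernatant retains only a small pool of free coat protein, together with the leaf's soluble proteins, chiefly Rubisco. Any virions escaping a weaker spin are already assembled and cannot supply the intended polymerization signal.

Dialysis removes small molecules but keeps the host proteins. The Bradford assay then counts all protein, so the nominal 2 mg/mL is mostly tobacco protein. Free coat protein is probably a few percent at most, as a rough estimate, and because its assembly depends on concentration, it may polymerize very little at pH 7.0.

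Absorbance at 320 nm reports scattering from any large particles. On heating, Rubisco and other host proteins will denature and aggregate, particularly from roughly 45 to 60 °C. Protein-free blanks cannot subtract this. For inhibition to stand out, coat protein would have to supply a substantial share of the scattering, whereas here host aggregation should overwhelm it. A compound acting only on coat protein leaves that aggregation untouched.

The three curves should therefore nearly coincide, staying fairly flat at lower temperatures and rising steeply toward the hot end. Ribavirin will match solvent, and the compound will lie at most slightly below them, appearing inactive despite complete inhibition. The student should instead prepare RNA-free coat protein from purified virions, or use assembly-competent recombinant protein, and check its purity by SDS-PAGE. Polymerization should then be followed below denaturing temperatures, roughly 20 to 35 °C, confirming that it reverses on cooling. An uninfected leaf extract processed in the original way would reveal the host background.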